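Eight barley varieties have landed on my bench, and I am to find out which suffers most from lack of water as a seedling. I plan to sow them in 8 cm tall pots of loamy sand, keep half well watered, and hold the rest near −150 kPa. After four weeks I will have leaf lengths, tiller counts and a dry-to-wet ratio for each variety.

Those ratios could reflect more than thirst. Drying this far can roughly triple the penetration resistance of potted loamy sand, and comparable resistance stunts young wheat that has plenty of water and nitrate. In barley, I should treat that as a possibility to check.

I'll pack spare pots like the others and let barley dry half of them to the target. Then I'll push a 2 mm, 30° cone penetrometer 50 mm into both sets. Low, similar readings would let me drop hardening controls. A clear rise would matter, since 0.75 MPa is already enough to stunt wheat, although it wouldn't tell me what limited my seedlings. Even in wheat, hardening's share of the stunting is unsettled.

I also need equal nutrient doses in every pot, and daily weighing so that no variety dries faster than the rest.

Blaming water would take an experiment that separates the stresses. For this job, I'll put resistance beside matric potential and head the ranking "sensitivity to soil drying."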